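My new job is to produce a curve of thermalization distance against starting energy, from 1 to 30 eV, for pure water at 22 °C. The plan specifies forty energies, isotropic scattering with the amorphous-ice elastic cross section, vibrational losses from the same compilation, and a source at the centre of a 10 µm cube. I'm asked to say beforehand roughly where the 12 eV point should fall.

Losing long tracks through the walls would be the obvious concern, but the walls are micrometres away and these electrons travel on a scale of nanometres to tens of nanometres.

Less comfortable is that the quantity governing changes of direction was deduced indirectly, in a different phase. A code inherits whatever was specific to that sample or that deduction, and can give a smooth, well-converged curve for the wrong medium.

That alone doesn't tell me the sign. What is known for water is that ice elastic values can turn electrons too seldom, particularly below 20 eV. Radiolysis implies a root-mean-square separation of about 7–8 nm at energies like mine, so I should be prepared for something larger, perhaps by up to fourfold. I'd then be reporting that electrons escape much farther from their origin than they do. Whether the phase or the one-dimensional analysis of ice backscattering is to blame remains unknown. Not every lab finds the same thing, so I need my own comparison.

I'll propose elastic mean free paths from liquid-microjet work, paired with the corresponding angular distributions, and leave the vibrational losses alone. If I can't get the angles, the liquid momentum-transfer cross section with isotropic deflection is my fallback. I won't tune an ice multiplier at 12 eV, because the rest of the curve could remain wrong. I'll check the 8–14 eV points against the radiolysis separation, and those below 2.5 eV against photoinjection distances, before releasing the curve.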